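It would be easy to assign all proteasome activity surviving the inhibitor PR-957 to subunits other than its target, β5i. But one β5i-containing subtype needs more inhibitor, possibly owing to a neighbouring subunit. A dose set on the most sensitive form undercounts β5i, however well replicates agree.

My other reading concerned tumour cells in blood. Directly labelled antibodies against cytokeratin perform well on a brightly staining line, yet miss most cells with little of that protein. Both methods are calibrated on their easiest subject.

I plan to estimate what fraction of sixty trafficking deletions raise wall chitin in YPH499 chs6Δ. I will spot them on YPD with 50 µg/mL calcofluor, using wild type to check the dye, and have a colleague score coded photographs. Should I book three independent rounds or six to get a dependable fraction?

My check also uses the easiest subject, and repetition cannot recover responses that stay below threshold. Partial suppressors are my less sensitive proteasomes, or my dim tumour cells. Six rounds could agree beautifully on a fraction that is too low.

Nor can I simply turn up the dose. At 100 µg/mL on YPD, trafficking mutants can fail without gaining chitin, which would pad the count.

I'll spend the first round piloting synthetic complete agar with 50 µg/mL calcofluor and 70 mM potassium phosphate, pH 7.0, which keeps the dye soluble. Cells reportedly make more chitin on it. The weak suppressor chs6Δ apl6Δ should separate from chs6Δ, while chs6Δ apl1Δ should be spared. Then I'll book three rounds with dye-free partners, and use the time saved for chitin assays on hits and doubtful negatives.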